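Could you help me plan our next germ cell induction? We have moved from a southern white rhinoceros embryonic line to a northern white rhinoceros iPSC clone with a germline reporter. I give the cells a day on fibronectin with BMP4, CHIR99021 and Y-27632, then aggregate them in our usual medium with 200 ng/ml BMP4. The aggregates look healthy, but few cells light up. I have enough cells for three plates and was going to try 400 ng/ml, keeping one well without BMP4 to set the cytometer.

Your cells already meet BMP4, together with a WNT agonist, on the day before aggregation. After that treatment, more BMP4 can suppress germ cell formation in some lines. The well you reserved for setting the cytometer could therefore be your best culture, and gating on it would hide that.

1. Keep preinduction to 24 hours on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Extending it or adding activin A can lower induction.

2. Seed 6,000 cells per well in Advanced RPMI 1640 with 10% knockout serum replacement, nonessential amino acids and GlutaMAX. Supplement with 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM IWR1, 10 µM forskolin and 10 µM bpV(HOpic).

3. Drop the 400 ng/ml idea and divide each plate equally among 0, 10, 50 and 200 ng/ml BMP4. This is the change that matters most. With a clone like yours, expect that zero may win and every increase may cost you cells.

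4. Set the cytometer with undifferentiated cells and the reporter-free parent line, and apply those gates to every dose.

5. On day 4, choose using both percentage positive and yield, which is the positive fraction times live cells per aggregate.

6. Sort the positives and check for SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2.

7. If induction stays weak, withdraw components singly before increasing anything. Losing IWR1 or forskolin is likely to hurt, while bpV may matter little, but recheck all three at your chosen BMP4 dose.

The evidence for omission is narrow, so repeat the titration independently and for every new clone. Preinduction may provide all the added BMP needed, but that explanation is unproven. Success at zero would not show that BMP signaling is dispensable, that subspecies explains the difference, or that the cells can make gametes.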